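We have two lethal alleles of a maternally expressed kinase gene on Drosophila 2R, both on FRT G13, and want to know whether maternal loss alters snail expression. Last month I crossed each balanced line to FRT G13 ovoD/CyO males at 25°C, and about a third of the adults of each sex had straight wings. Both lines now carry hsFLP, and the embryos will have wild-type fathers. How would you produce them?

Use standard ovoD selection. It fails when a mutation is lethal over the ovoD chromosome, as happens with grainyhead and the common 2R stock, and then you need GFP-marked clones and hand sorting. Your crosses gave the expected third of non-balancer adults, so the mothers you need are viable.

1. Cross hsFLP; FRT G13 mutant/CyO virgins to FRT G13 ovoD/CyO males, keeping the two alleles separate.
2. Induce recombination in the larvae, starting with a 37°C treatment lasting one to two hours and repeating it the next day.
3. Collect non-Curly virgin daughters and cage them with wild-type males.
4. Keep some untreated females of the same genotype. They should lay no eggs, which confirms that ovoD is blocking nonrecombinant germlines.
5. Fix timed collections from the treated females in bulk. Their eggs come from clones that have lost ovoD, so no sorting is needed.
6. Stain for snail alongside closely staged controls, and describe the full spread of patterns.

If the alleles arose independently, agreement between them will argue against a linked maternal-effect mutation.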